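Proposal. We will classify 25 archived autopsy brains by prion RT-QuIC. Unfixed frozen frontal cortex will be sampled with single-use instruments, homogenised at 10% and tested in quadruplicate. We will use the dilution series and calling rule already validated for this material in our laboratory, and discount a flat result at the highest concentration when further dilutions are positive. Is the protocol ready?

Review. Reading across several dilutions gives each sample several opportunities to react, which inflates positives if any loading is prone to background. Archived brain can present that problem when it comes from paraffin blocks. After dewaxing, concentrated negatives sometimes react for unknown reasons, and microtome sectioning can transfer prions, so calls require clean cuts and a single validated dilution.

This tissue, however, is frozen, touches no shared blade, and will be judged by a rule validated on the same material. Concentrated frozen brain inhibits the assay, so a flat first dilution followed by positive ones is expected of a true case. Run the series and interpret it as proposed.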